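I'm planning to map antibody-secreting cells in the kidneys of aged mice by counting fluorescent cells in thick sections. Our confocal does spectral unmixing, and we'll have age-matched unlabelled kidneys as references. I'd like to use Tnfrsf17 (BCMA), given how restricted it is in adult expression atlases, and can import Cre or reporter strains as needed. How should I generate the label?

Best answer: Most people would worry about kidney autofluorescence, but your unmixing and reference tissue address that.

I'd look harder at defining a cell type by one signal whose exclusivity comes from a partial survey. Anything outside that survey that gives the signal joins your count. Water testers meet this with Legiolert, where other bacteria turn culture wells brown or cloudy and get reported as Legionella.

Your atlases omit the embryonic ancestors of the kidney. With Cre, expression in those ancestors leaves a permanent mark, so ordinary kidney cells would glow and bury the infiltrate you want to map.

That is what to expect from constitutive BCMA-Cre with a sensitive reporter. It labels the whole animal, probably because Tnfrsf17 switches on briefly in 4- to 8-cell embryos. Import a direct BCMA reporter, and confirm in a kidney digest that the fluorescent cells are CD138+TACI+. If you consider another Cre driver, don't rely on its adult reporter pattern. Check each stage separately from oocyte through early post-implantation, since a negative blastocyst clears nothing.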